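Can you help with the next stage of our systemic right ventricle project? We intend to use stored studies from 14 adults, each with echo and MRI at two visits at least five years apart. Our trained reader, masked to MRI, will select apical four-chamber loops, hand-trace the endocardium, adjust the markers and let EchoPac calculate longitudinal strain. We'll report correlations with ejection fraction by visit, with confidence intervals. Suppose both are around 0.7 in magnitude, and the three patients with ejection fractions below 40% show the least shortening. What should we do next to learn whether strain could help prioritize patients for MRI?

I first ask whether echo and MRI describe the same thing. Four-chamber strain samples longitudinal shortening in one plane, while a systemic right ventricle relies substantially on circumferential contraction, and tricuspid regurgitation can flatter its ejection fraction. That limits agreement, but correlations near 0.7 suggest useful information survives, and triage needs only adequate ranking.

Next I wonder whether equipment changes over five years would cancel. One masked reader using one software version removes much of that variation, and similar correlations at both visits are reassuring. The larger limitation is that both visits involve the same people, with only three low values, so any cutoff will look better here than in new patients.

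I would treat this as an encouraging pilot and proceed to independent validation. I'd choose a provisional strain cutoff favouring sensitivity, fix the tracing protocol, and test consecutive patients who all receive MRI close to their echo, regardless of strain. I'd record untrackable studies and regurgitation, then report sensitivity for ejection fraction below 40%, missed cases and scans deferred, compared with routine echo assessment. Roughly 35 affected patients would estimate 90% sensitivity to within ten points, which probably means several centres. Until then, I'd keep MRI scheduling unchanged.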